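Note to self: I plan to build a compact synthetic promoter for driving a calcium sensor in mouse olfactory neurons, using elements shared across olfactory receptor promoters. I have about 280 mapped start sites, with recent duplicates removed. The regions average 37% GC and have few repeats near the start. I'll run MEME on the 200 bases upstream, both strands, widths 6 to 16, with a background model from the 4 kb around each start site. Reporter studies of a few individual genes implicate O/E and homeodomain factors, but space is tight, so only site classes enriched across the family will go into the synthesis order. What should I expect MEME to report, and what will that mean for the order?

With 280 promoters of 200 bases each, you have ample material for finding a reasonably specific site shared by a sizeable fraction of the family. Removing recent duplicates limits false motifs from common ancestry, and the scarcity of repeats removes another usual source. Modest errors in start positions should matter little, because MEME does not require sites to align.

The background deserves more thought. It describes 4 kb of mostly flanking sequence, whereas your windows sit right beside the start and may have their own base composition. If they are richer in A and T, or in simple runs, MEME can reward that alone. Any long A-rich or T-rich motif would therefore be weak evidence for a binding site.

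The two candidate classes also face unequal odds. An O/E site is a fairly long, roughly palindromic pattern with C-rich and G-rich halves, which should stand out at 37% GC and fits your width range. A homeodomain core is essentially TAAT. At this composition it occurs by chance about four times per window, counting both strands, and even TAATTA should appear in roughly one window in six. Functional copies could be widespread yet add little to that noise, or be absorbed into a vague AT-rich motif. Their absence from the output would say little about enrichment, while the reporter results from a few genes cannot establish it across the family either.

I expect a convincing O/E-like motif, some low-complexity AT-rich output, and probably no clean homeodomain motif. I am fairly confident of the first and only moderately sure of the last. Plan on O/E sites in the order, but make one check before dropping homeodomain sites. Score a predefined Lhx2-type matrix in your windows against shuffled copies that preserve dinucleotide composition, and include that class if it shows a clear excess. That applies your enrichment rule without letting MEME's blind spot decide the design.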